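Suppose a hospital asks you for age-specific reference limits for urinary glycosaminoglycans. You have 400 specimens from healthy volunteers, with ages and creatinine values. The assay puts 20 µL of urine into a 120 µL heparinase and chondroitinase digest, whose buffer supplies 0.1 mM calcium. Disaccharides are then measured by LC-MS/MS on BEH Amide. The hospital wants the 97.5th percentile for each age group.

An upper percentile is sensitive to falsely high values, so your first concern is keeping isomers apart for 400 injections. You might stop the digests with heat and consider them ready. However, without EDTA, this column is reported to lose its separating power quickly. Overlapping peaks could push your limit upward, and affected patients might later pass as normal.

So, when digestion ends, add EDTA to 2.5 mM, which here takes 6.3 µL of 50 mM stock. Then heat, spin, filter and dilute with acetonitrile. Use regenerated cellulose, because PEG-like substances can wash out of polyethersulfone and polypropylene plates.

Remember that urine brings its own calcium. At 6 mM, it contributes 6 × 20 / 120, or 1 mM, making 1.1 mM altogether. Count magnesium too, and make sure EDTA still exceeds the sum.

How certain is this? It comes from a single laboratory, and calcium has not been proved responsible. Validate the procedure for urine, inject a pooled control regularly, and calculate percentiles only from runs in which its isomers stayed resolved.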